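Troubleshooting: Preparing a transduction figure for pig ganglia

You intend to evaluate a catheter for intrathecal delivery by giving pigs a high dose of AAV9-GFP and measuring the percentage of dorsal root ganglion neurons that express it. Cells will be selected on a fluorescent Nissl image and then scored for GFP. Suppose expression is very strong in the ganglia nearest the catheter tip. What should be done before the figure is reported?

Keep selecting on Nissl, but inspect the brightest ganglia for green neurons outside your selections. In mice given high-dose intrathecal AAV9-GFP, some intensely expressing sensory neurons lack Nissl staining, which lowers the count, and some neurons are replaced by satellite glial nodules. Neither is established for pigs, so check your tissue.

Why would the stain disappear? It mainly labels ribosomal RNA, and GFP overexpression might disrupt protein synthesis. An immune or toxic response to GFP or the vector preparation is another possibility. You take the same steps whichever is right.

Using unsaturated images, count GFP-positive, Nissl-negative neurons with visible nuclei. Add that number to both the positive count and the total, and compare percentages. Retain the original if your verdict on the catheter holds. Otherwise, try this search across all samples and supply both results, as the unvalidated adjustment retrieves only positives and may read high.

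Evaluate injury separately, for example by blind scoring of hematoxylin and eosin sections for nodules and mononuclear infiltrates. If either appears, quote transduction among surviving neurons.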